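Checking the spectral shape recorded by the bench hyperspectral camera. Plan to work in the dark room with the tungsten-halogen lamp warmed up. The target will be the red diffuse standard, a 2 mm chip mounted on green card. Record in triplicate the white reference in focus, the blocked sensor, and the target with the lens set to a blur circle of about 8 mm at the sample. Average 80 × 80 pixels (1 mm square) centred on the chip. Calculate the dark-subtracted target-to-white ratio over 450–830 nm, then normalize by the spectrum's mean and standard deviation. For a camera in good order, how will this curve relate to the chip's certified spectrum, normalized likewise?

The blur circle, at 8 mm, is four times the width of the chip. Defocus against an in-focus white would matter little for a large uniform target, because each pixel gains about as much light from neighbouring points as it loses to them, and normalization removes any wavelength-independent change in brightness. Here, however, most of those neighbouring points are green card.

Each pixel in the central 1 mm square collects light from a disc about 8 mm across. The chip fills roughly (2/8)² of that disc, or about 6%, rising to 8% if the chip is square. Assuming the card extends across the disc, it occupies the remaining 92–94%. Keeping the averaging window inside the chip's outline does not help, since the light has already mixed before reaching the sensor.

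The normalized curve will therefore mostly resemble the green card and will not match the certified red spectrum, even with a perfect camera. Expect a hump around 500–560 nm, with the chip's red edge much weakened and the near-infrared shape set largely by the card. Subtracting the mean and dividing by the standard deviation cannot remove a second spectrum, and the triplicates will simply agree on the same mixture.

Refocus on the chip and confirm that the window sits well inside its edges before recording. If the blur is required, use a red standard comfortably wider than the blur plus the window, such as 20 mm.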